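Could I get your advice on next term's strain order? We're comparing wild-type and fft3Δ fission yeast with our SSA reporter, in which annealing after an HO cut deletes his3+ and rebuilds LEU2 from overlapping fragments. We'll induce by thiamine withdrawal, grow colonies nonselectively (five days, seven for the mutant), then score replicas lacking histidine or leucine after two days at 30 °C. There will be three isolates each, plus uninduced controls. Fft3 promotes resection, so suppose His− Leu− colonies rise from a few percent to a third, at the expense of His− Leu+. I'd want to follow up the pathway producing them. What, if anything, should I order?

The tempting order would be end-joining mutants, on the argument that slower resection diverts breaks from annealing into deletions that destroy his3+ without rebuilding LEU2. That depends on what those colonies contain, and so far their definition would be failure to grow on two plates.

Uneven cutting after thiamine withdrawal is an unlikely explanation, because uncut or precisely rejoined reporters stay His+. Marker loss before induction should appear in your uninduced controls, and three isolates guard against a stray mutation. Selective death matters more: if cells that fail to anneal die, a rare class can become a larger share of survivors without being produced more often. Going from a few percent to a third that way would require losing roughly nine tenths of the annealed class, though, which should be conspicuous in your colony numbers or the His+ share.

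The possibility I can't dismiss arises at the replica step. You give the mutant seven days instead of five to form colonies, yet give both strains only two days on selection. A correctly annealed cell then depends on one copy of budding yeast LEU2, which may support less than full growth in fission yeast. In an already slow strain, a faint patch could easily be scored negative. Having really lost his3+, that colony would move from His− Leu+ to His− Leu−, exactly the exchange you describe. All three isolates would agree, and the uninduced controls would miss it because they have not rebuilt LEU2.

I can't say this is more likely than real alternative repair, but it is plausible enough that I would order nothing yet. If the class appears, keep the leucine-free replicas for several more days, and run PCR across the reporter on about a dozen double negatives beside a known Leu+ colony. Late growth with the normal annealed product would mean SSA worked, whereas altered or missing products would give you a reason to choose pathway mutants.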